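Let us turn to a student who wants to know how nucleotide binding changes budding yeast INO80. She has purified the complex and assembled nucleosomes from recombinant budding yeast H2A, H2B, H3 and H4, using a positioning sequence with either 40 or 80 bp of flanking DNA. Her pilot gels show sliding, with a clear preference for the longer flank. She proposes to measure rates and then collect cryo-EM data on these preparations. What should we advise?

She should go ahead with the nucleosomes she has. The time to rebuild a substrate is when its histones come from a species distant from the enzyme's. Give yeast INO80 the customary frog histones, and you can expect sliding to be dozens of times slower and the response to an ATP analog to be hidden, even though flank preference survives. But look at her materials. All four histones are from budding yeast, just like her enzyme. She has no mismatch to investigate, and a series of histone swaps would add nothing to her question.

So she follows the ordinary procedure. First, she sets up single-turnover reactions with saturating enzyme, say 40 nM INO80 and 10 nM nucleosomes.

Second, she makes sure she can see the curve rise. At 30°C, the long-flank reaction may be over by her first sample, so she works at 10°C or reduces ATP from 1 mM to about 80 µM. Whichever she chooses, both flank lengths get the same treatment.

Third, she fits the fraction remodeled to y = p + (y0 − p)exp(−kt). Here y0 is where the curve starts, p is where it levels off, and k is the rate constant she wants.

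Fourth, she freezes the long-flank complex with and without ADP/BeFx. She pools the datasets, classifies the particles together, and traces each particle back to its sample. She then compares nucleotide occupancy, closure of the ATPase lobes, DNA unwrapping and density for the Arp8 module. Otherwise good particles stay in even when that module is invisible, because they may represent the activated state.

Finally, she words her conclusions with the usual care. She used an ATP analog and an artificial DNA sequence. Weak density suggests that a module is mobile, but it does not show that mobility causes faster sliding.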